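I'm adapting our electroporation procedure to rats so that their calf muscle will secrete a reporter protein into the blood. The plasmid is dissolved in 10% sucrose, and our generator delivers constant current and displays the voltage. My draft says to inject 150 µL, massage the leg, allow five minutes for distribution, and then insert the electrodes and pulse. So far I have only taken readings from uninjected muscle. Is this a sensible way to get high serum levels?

Letting the DNA spread before pulsing is a common habit, but it assumes that a big bolus stays poorly conducting while you wait. Sucrose helps because V = I/G: when conductance G falls, the same current produces more voltage across the tissue. In mouse muscle, even a large injection loses about 40% of its effect on conductance in one minute and the rest by five, probably as ions enter and fluid disperses. Expect a single minute to cost around half the expression there. Your schedule could miss the benefit altogether.

I would rewrite the draft as follows.

1. Calculate baseline conductance, I/V, in uninjected rat muscle with your final electrodes and pulse settings.
2. Have the generator armed before you pick up the syringe. Make sure it can supply about twice the baseline voltage, or it may fail to deliver the set current.
3. Mount the electrodes on the injection needle if possible, or position them beforehand.
4. Inject, center the electrodes in the bolus and fire straight away, skipping the massage. Note the seconds elapsed and keep them the same for every rat.
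5. Calculate conductance again from the voltage and current actually delivered. Baseline conductance divided by this value approximates your relative field, although electrode interface effects make it imperfect. If conductance has not fallen, assume you gained nothing, and look for slow handling, misplaced electrodes or leakage.
6. Before the main experiment, try waits of zero, one and five minutes, measuring conductance and reporter output. Use separate rats, since serum pools the output of all treated muscles.

That last step matters because the mouse timings rest on limited evidence, and your volume, perfusion and electrode spacing may shift them. If some delay proves unavoidable, select the current using the conductance you measure at that delay.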